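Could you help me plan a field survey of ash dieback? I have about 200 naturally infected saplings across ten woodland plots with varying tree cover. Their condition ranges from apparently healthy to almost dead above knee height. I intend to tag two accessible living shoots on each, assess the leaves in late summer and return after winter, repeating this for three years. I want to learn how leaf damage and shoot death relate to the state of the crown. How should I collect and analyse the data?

The choice of shoots matters most. On your worst saplings, an accessible living shoot will often be a vigorous sprout from the root collar. Although it is leafy, close to infected litter and attached to a susceptible host, it can have far less necrosis and a much better chance of surviving than a branch shoot. Tagging by convenience could make those saplings appear among your healthiest.

1. Tag the terminal shoots of two reachable branches on every sapling. Write down shoot origin and crown dieback. Where only sprouts remain, label them as such.
2. Each September, count all leaves, necrotic leaves and leaf scars.
3. Each spring, record survival. Treat a shoot killed by girdling below its annual growth as missing, because you cannot attribute that death to its own leaves.
4. Move tags from dead shoots to ordinary branch shoots, and from dead saplings to symptomatic ones. Otherwise, sprouts and tolerant trees will accumulate in the sample.
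5. Chart necrosis and mortality by leaf count and origin within plots and years. Begin by classing shoots with over 20 leaves as very vigorous, and see whether your charts support that line. Analyse them apart, or omit them and state their number if they are rare.
6. Fit linked binomial models to the remainder, with tree and plot-by-year random effects. Regress logit necrosis on crown status and cover, and logit mortality on both plus necrosis probability and defoliation.
7. Repeat the fit with vigorous shoots included. With a sprout share f, the pooled rate is (1 − f) × ordinary mortality + f × sprout mortality. If all n sprouts survive, quote an upper 95% limit of roughly 3/n, noting that clustering raises it.

For ordinary shoots, expect similar necrosis across crown classes but roughly fourfold odds of death on trees with dieback. Do not carry that expectation over to sprouts. Their apparent advantage comes from sparse, unadjusted evidence and may not hold for weak sprouts, which is why step 5 includes a check.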